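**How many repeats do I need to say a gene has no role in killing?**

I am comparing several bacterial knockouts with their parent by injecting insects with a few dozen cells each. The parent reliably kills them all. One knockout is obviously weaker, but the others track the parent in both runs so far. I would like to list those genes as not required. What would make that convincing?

**Best answer**

Most people would first add replicates at the same dose. That may only reproduce a saturated assay, in which slightly impaired bacteria still overrun every host. Your obviously weak knockout offers no reassurance about subtler ones.

Spend those insects on a lower dose, because even a threefold drop can change the verdict. Step the parent down about threefold at a time until roughly 5–10% of animals survive. Test every strain there and one step above, with more than 50 insects per group, and keep counting well past the usual killing window.

Check by plating that the doses match. Also calculate exp(−m), where m is the mean number of cells injected, to see whether the fraction receiving nothing could explain your survivors.

Use log-rank tests against the same-day parent, giving death times and final survival. Confirm with fresh cultures and, ideally, complementation. The mortality target has been little tested across species, so check both doses in yours. Knockouts that still match the parent make much stronger negatives for injected infection.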